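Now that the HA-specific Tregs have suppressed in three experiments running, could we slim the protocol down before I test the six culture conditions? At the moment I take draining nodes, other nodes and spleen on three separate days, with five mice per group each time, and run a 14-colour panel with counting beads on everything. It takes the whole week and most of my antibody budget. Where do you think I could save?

I'd drop the other nodes and shrink the panel, but keep draining nodes and spleen on three days, ideally consecutive. Antigen-specific Tregs appear to hold divided responders in the node as well as restrain division, so on a single day a good culture could show more responders and more dye dilution than controls. This may not apply in your model, so check your old files for days when Tregs raised node counts but lowered spleen counts. If both sites consistently show suppression, two days is a reasonable screen, though new cultures may shift the timing.

Eight colours should do: viability, CD4, two congenic markers to separate responders, Tregs and host, the division dye, Foxp3, CD25 and CD44. Keep your existing clones and fluorochromes, titrate them, and stain in 50 µl in a plate, since many antibodies work at a half or a quarter of the suggested amount. Keep the beads, because percentages alone can mislead, and read absolute counts and dye profiles from both sites together. Treg recovery and Foxp3 retention will then tell you whether a poor condition reflects survival, stability or potency.

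I wouldn't cut group size, as differences between culture conditions will probably be smaller than the effect of adding Tregs at all. Instead, share one responders-only group and one standard Treg group across all six conditions. Run two independent cultures, each with three mice per group per day. Over three days, that makes 72 mice per run, or 63 if your standard is among the six, and should reveal large differences.

If your usual dose suppresses almost completely, lower it until suppression is roughly half maximal, or all six may look equally good. To get down to 45 mice per run, screen first in a plate assay at Treg to responder ratios from 1:1 to 1:16 and transfer only the best three, accepting that plates can miss differences in homing and persistence.

Save the other nodes and full panel for the winner. The exception is a condition meant to change trafficking or longevity, which deserves the extra tissues or a late harvest from the start.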